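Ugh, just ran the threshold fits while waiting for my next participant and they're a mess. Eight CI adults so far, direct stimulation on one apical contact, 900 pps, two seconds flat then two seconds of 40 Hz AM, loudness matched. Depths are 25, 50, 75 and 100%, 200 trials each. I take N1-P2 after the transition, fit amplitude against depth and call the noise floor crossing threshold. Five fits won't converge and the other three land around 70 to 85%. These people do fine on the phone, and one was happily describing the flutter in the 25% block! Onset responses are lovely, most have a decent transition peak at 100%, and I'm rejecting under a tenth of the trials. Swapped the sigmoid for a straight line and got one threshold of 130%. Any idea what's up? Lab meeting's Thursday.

In implant users, the change response usually disappears below full depth even when modulation is still encoded. You're probably fitting one real point and three noise values, hence the failures and the 130%. Your good onsets suggest the recording is fine.

Test the 40 Hz steady-state response in the AM segments instead. It follows the envelope and often survives at shallower depths, but artifact shares its frequency.

1. Check your sampling rate. Each artifact must end before the next pulse, which at 900 pps takes very fast sampling (262 kHz usually works). With an ordinary amplifier, rerecord at 500 pps or lower, sampling at 16 kHz or more.
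2. Use the contralateral mastoid against Cz. Before filtering, interpolate from 100 µs before each pulse to 900 µs after, longer at lower rates.
3. Record five minutes each at 34, 37, 40 and 43 Hz, full depth, in everyone, including your first eight. Phase slope in degrees per Hz, divided by 360, gives latency in seconds. Expect 30 to 50 ms. Near zero means artifact, so report that person as unmeasurable.
4. Run Hotelling's T-squared on the segments' complex 40 Hz Fourier coefficients. Report the shallowest significant depth as an upper bound on encoding threshold, since amplitude grows too little to extrapolate.

That bound isn't a validated perceptual threshold, so add a quick three-interval behavioural threshold if your protocol allows. Implant users often detect a few percent modulation. Also check whether depth means percent of current or of dynamic range, since the latter is physically much shallower.

Peak picking returns positive amplitudes from pure noise, so run your picker on a late stretch of the flat segment for comparison. If a late bump appears after the transition, widen the window and test its RMS against a bootstrapped baseline. A 15 to 20 Hz low-pass handles artifact ripple on N1-P2, while a step may need ICA. If the steady-state response stays contaminated, pilot fewer depths with 400 trials, one second of AM and a 0% control, though shallow depths may stay flat.

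For Thursday, show the grand averages and how many people have a detectable response at each depth, and leave the fits out.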